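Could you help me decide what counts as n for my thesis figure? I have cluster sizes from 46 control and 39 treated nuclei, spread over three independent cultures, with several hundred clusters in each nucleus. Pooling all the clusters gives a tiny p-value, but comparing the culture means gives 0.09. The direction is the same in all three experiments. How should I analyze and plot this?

Your n is three, the number of independent cultures. Clusters within a nucleus and nuclei within a culture aren't independent tests of the treatment, so the tiny pooled p-value shouldn't be reported.

1. Summarize each nucleus with one number. I'd use the median cluster size, since these distributions are usually skewed.
2. Average those values for each condition in each culture, giving three control and three treated values.
3. If each culture was split into control and treated, run a two-sided paired t-test, using logs if you expect a proportional change. Check whether your 0.09 came from an unpaired test, because pairing removes day-to-day variation and may help considerably when the shifts are consistent. The design should decide this, whichever p-value results.
4. Report the difference or ratio with its 95% confidence interval, along with the three individual changes.
5. Draw a SuperPlot, with each nucleus as a small dot colored by culture and the culture means as large symbols joined in pairs. The pooled distributions can go in a descriptive side panel.

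The legend could read, "n = 3 independent cultures (46 control and 39 treated nuclei); small points are nuclear medians, large points are culture means; two-sided paired t-test."

A mixed model is a reasonable alternative if the numbers of nuclei are very uneven, but it must let the treatment effect vary between cultures, and with only three it will usually give much the same answer. Avoid a Wilcoxon test, which cannot go below a two-sided p of 0.25 with three pairs.

If 0.09 is already the paired result, say that size shifted in the same direction in all three experiments, by the amount you measured, but that the estimate remains uncertain. That is a perfectly defensible thesis result. If the claim is central, add two or three cultures, fixing the number beforehand and reporting that they were added. More cultures will help far more than more nuclei.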